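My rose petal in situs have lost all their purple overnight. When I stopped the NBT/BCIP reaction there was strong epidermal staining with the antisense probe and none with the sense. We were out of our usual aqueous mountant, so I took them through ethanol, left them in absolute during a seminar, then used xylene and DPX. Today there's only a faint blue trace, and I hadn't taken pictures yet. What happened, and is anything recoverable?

The ethanol almost certainly extracted your signal. The purple NBT/BCIP product is partly soluble in alcohol, so a long stay in absolute can leave just a weak blue residue. Xylene and DPX can add to the loss and make the remainder crystallise. The lost colour won't return, but you may be able to develop more.

Photograph the trace now, alongside the sense control at identical settings, and write down yesterday's pattern. Then try rescuing one antisense and one sense slide. Soak off the coverslips in xylene, rehydrate quickly, equilibrate in pH 9.5 detection buffer and add fresh NBT/BCIP in the dark, for up to overnight. The phosphatase is probably dead, so if nothing develops, wash, block and reapply anti-DIG-AP (assuming DIG probes) before developing again. The hybridised probe may still be there, although this is a long shot.

Start a repeat on spare sections in parallel, since that is what I'd trust for a figure, and your probe and conditions evidently work. After stopping in TE, rinse in water and photograph the slides wet. Mount in 50 to 70% glycerol in TE or PBS, seal with nail varnish and store in the dark at 4 °C. That also works for any rescued slides, and needs no special order.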